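An analyst would naturally assume that clean-looking plasma is the same all along a blood separation strip. Yet, for unknown reasons, the band beside the red cells yields considerably more protein. Cut one person's sample there and another's further along, and their blood will seem to differ.

Geneticists studying ancient dental plaque can similarly mistake two related bacteria for one. Because the species lacking certain virulence genes is better represented in old samples, those genes look newly acquired. In both fields, a switch in what was sampled passes for a change in one thing.

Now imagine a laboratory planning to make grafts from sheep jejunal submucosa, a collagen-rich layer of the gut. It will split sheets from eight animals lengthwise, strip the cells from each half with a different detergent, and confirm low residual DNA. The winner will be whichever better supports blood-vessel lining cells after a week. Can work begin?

Here too, the samples being compared come from different parts, whose qualities will be attributed to something else. Each half corresponds to a band on the strip, and might conceal a second material as plaque conceals a second species.

In pigs, this cut can separate smooth from wrinkled tissue. Routine DNA, collagen and histology checks give no warning, yet viability is about 40 points higher on smooth tissue, enough to crown the worse detergent.

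For sheep that is only a suspicion, so the laboratory should first photograph its sheets and mark any regions. It should then randomize both detergents within each region, or each side if none is visible. Comparing regions under one detergent will test the suspicion, and comparing detergents within regions, animal by animal, will give the ranking.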